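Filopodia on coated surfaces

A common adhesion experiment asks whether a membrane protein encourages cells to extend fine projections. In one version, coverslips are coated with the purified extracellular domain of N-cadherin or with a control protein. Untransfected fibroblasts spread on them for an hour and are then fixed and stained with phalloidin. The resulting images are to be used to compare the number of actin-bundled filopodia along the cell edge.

Ordinary phalloidin counting suits this experiment. A shared stain becomes misleading when cells overexpress a membrane protein that draws their surface into narrow, actin-poor tubules. Phalloidin, and sometimes DiI-C18, then misses structures concentrated in one group, and the protein's own fluorescent tag is needed to show their extent.

These fibroblasts overexpress nothing, since the test protein is on the glass. The projections being counted on both coatings are conventional filopodia, identified by the very actin bundles that phalloidin labels. There is no reason to introduce tagged constructs or another dye.

Set a minimum length before opening the images, and conceal the coating from the scorer. Choose isolated cells by a consistent sampling rule, then count each attached bundle that extends beyond the cell margin by at least that length. Record the perimeter too, because a coating may change how far cells spread. Present filopodia per cell and per unit of edge length, compare the coatings across independent preparations, and describe the results as counts in fixed cells.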